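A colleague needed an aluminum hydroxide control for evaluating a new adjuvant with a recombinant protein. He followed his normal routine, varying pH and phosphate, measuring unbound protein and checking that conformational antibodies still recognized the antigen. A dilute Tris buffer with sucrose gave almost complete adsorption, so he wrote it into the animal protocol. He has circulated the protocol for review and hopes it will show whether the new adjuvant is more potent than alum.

The protocol needs an alum formulation with near-physiological salt. His screen left ionic strength untested, and aluminum hydroxide can hold nearly all of an antigen in low-salt buffer while eliciting a weak response. A salted version may work much better with no change in adsorption. The penalty could be around tenfold in the antigen dose needed for protection, although that figure is very uncertain. Any such loss would be credited to the new adjuvant.

He should revise the work as follows.

First, he should calculate the ionic strength of the injected mixture as I = ½Σcz², with c the concentration and z the charge of each ion, including dilution by the adjuvant stock. At pH 8, 10 mM Tris provides only about 5 mM, and sucrose provides none.

Second, he should prepare 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, all as final concentrations. PBS is an alternative, but its phosphate competes with antigen for the alum.

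Third, he should repeat the adsorption and epitope assays in each buffer. A candidate binding 70–80% deserves to stay, whereas one binding under a fifth is suspect.

Fourth, he should standardize mixing and holding times and confirm reproducible settling or particle size. There is no established size to target.

Fifth, he should let animal responses choose the benchmark. That means constant aluminum, about three antigen doses spanning a hundredfold range, and antibody measurements backed by a functional assay where possible. If he can afford a single alum arm, it should be the Tris–NaCl one.

Finally, he should verify that alum beats antigen alone and compare the adjuvants after every immunization, since an early tie may not last.

Direct evidence for the salt effect is slim, and some proteins desorb or precipitate in salt. Keeping his original buffer as an extra arm would show whether the change helps his antigen.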